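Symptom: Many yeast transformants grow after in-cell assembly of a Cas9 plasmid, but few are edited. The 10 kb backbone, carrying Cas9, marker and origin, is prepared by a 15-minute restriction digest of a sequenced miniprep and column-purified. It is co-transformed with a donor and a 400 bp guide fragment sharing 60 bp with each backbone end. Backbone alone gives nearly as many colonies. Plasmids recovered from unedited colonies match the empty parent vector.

The usual first move is to digest the vector more thoroughly, and here that is correct. Uncut or reclosed vector supplies the marker without a guide, which explains both the control plate and the recovered plasmids.

When a long assembly piece is made by PCR, it can lack its primer-added overlaps while appearing full length, and testing its ends or changing polymerase is then worthwhile. This backbone was cut from a verified plasmid, so that fault cannot affect it. Proceed with the ordinary remedy.

1. Repeat the digest with fresh enzyme, less DNA and a longer incubation within the supplier's limits. If possible, cut at two sites between the homology regions to leave incompatible ends.
2. Run uncut vector in a separate lane and gel-purify the linear band, since a cleanup column retains circular plasmid too.
3. Transform the backbone with and without the guide fragment, including donor in both. The plate without the guide fragment should now have far fewer colonies.
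4. Genotype colonies from the complete mixture and sequence the edit.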